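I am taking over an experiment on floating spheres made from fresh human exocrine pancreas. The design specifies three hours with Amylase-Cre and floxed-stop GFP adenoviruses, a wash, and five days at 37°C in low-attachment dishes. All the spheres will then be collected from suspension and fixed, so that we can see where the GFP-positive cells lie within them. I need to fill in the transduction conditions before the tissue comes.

Temperature deserves a moment's thought with these two viruses. When fresh human clusters are exposed overnight and then plated warm, 4°C labels more cells than 37°C. Even a three-hour cold exposure comes out ahead if the spheres are plated later.

Mine will never be plated, though. They get three hours of virus and are fixed straight from suspension on day five. On that schedule, warm transduction gives more GFP than cold, so the ordinary incubator is the right choice. Nor will I redesign around a night in the refrigerator, since its benefit isn't established for cells that stay floating.

I'll use each virus at a multiplicity of infection of 100 and give one extra dish the reporter alone. Any GFP in that dish would mean a leak, which I'd have to resolve before calling green cells acinar-derived. Both lots will be washed, cultured, fixed and imaged in the same way.

I'm writing three hours at 37°C into the protocol and leaving the rest as designed.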